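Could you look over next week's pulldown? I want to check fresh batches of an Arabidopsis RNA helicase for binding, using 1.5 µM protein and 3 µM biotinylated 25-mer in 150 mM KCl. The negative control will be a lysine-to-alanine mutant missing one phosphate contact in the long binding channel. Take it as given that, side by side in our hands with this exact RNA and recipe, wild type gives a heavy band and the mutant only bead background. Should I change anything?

Your control is suitable. Trouble arises when someone assumes that losing one contact among many abolishes binding, as such mutants can be recovered almost normally from micromolar mixtures. Findings are mixed from lab to lab, which makes a local comparison with wild type and RNA-free beads the deciding test. Your mutant already meets it under the very conditions you will use. Load inputs beside eluates, include your usual bead-only lane, and test the new batches with the lysine mutant as the negative control.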